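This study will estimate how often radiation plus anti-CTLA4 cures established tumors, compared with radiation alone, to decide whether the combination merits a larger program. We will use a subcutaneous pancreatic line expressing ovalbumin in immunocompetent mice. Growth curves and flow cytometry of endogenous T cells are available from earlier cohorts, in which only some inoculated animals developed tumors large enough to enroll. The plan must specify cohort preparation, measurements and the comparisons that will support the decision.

The CD8 response at implantation can eliminate an antigenic graft, but that early response may also prepare the ground for later cures. Raising the cell dose does not reliably overcome it. Brief depletion can yield tumors in all mice, so we will use it while measuring its effect on therapy.

1. We will pilot depletion against an isotype control for take, growth and infiltration, because support is limited to one model in one laboratory.
2. On day 0, mice will receive 5 million cells subcutaneously and a single 200 µg intraperitoneal dose of anti-CD8 clone 2.43. A randomly assigned undepleted cohort will include extra animals to allow for rejection.
3. Blood will be examined on day 3 and weekly, using a staining antibody that 2.43 does not block.
4. At about three weeks, both cohorts will be randomized, by tumor size, to no treatment, radiation, anti-CTLA4 or both. Incomplete CD8 recovery will delay treatment, within humane endpoints.
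5. Baseline tumors from additional mice will provide CD8 counts per gram and peptide-stimulated interferon gamma. Staining will cover multimer binding, PD-1, CD39, LAG-3, TIGIT, CD44, CD62L, Ki67, CD4 and Foxp3. We expect plentiful recovered CD8 cells with exhaustion markers.
6. We will compare the residency marker CD103 on tumor-specific CD8 cells in both cohorts, since normal counts can conceal a missing resident population.
7. Within each cohort, we will report take and calculate the cure fraction with the combination minus that with radiation alone, with a confidence interval. Cure will mean no detectable tumor at a prespecified final visit.

The undepleted treated arms matter most to the decision. Briefly blocking the implantation response can prevent cures by this combination, although starting it three weeks after anti-CD8 has not been tested. Failure confined to depleted mice would point toward cohort preparation and would not justify abandoning the therapy. We will also note that undepleted tumors represent only the grafts that escaped rejection.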